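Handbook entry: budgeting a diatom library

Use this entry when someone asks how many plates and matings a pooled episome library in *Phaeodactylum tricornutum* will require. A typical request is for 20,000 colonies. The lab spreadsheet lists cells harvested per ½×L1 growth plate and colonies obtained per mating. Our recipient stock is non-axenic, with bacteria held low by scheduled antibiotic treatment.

The spreadsheet counts arise from growing diatoms and then mating a fixed number of them. The growth medium affects both stages, so budgeting from plain-agar figures commits you to unnecessary work.

1. Raise recipients on ½×L1 agar plus 5% LB for four days at 18°C under lights. This approximately doubles both harvest and colonies per cell, so expect half the matings and a quarter of the growth plates.
2. Inspect the lawns microscopically. Scattered bacteria are acceptable, but heavy contamination needs reducing first.
3. Pilot recipients from both media at 10⁸ diatoms per mating. Evidence for the gain is narrow, so your own counts should set the budget.
4. Consider one day of recovery for both pilot and library. Two days gives about triple the colonies, but some may be siblings that add no diversity.
5. Calculate matings = target colonies ÷ pilot colonies per mating, rounding up to avoid a shortfall.
6. Calculate growth plates = matings × 10⁸ ÷ cells harvested per plate. Use the LB figures in both formulas, because both quantities change.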